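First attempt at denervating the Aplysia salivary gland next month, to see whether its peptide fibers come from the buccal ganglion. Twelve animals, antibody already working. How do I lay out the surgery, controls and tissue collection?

I would use two animals to practice, seven for unilateral denervation and three as shams. The opposite gland provides a control within each animal, while shams reveal surgical effects or loss on both sides from crossed innervation. Use the practice pair to trace the salivary supply from the buccal ganglion, checking the esophageal nerve branches and the ducts, and backfill it to find immunoreactive somata.

Fast the animals for a day, then anesthetize with isotonic magnesium chloride, about 0.35 M, injecting 30 to 50% of body weight. Keep them cool and wet, and raise the head to limit hemolymph loss. Through a 1 to 2 cm incision beside the buccal mass, remove 2 to 3 mm of the supplying nerve to delay regeneration. Spare the duct and its blood supply, since gland damage could itself reduce staining. Close muscle and skin separately with 4-0 to 6-0 sutures, making the wound watertight. Shams get the same exposure without the cut. House them separately in aerated seawater at 14 to 16 °C and track feeding and weight.

Collect three lesioned animals and one sham at three days. Disconnected axons in the nerve can lose peptide staining by then, but earlier collection is unreliable. Fibers in the gland may take longer, so collect the rest at three weeks, or six if the first group shows no change in either nerve or gland. Confirm the gap at dissection. Take both glands, the ganglia, the nerve stumps and the intact opposite nerve, pin them out, and use your established fixation. Stain paired glands together with a no-primary control, image matched proximal, middle and distal fields at identical settings, and score fiber length per area blind, treating each animal as one replicate. Compare each stump with the matching stretch of intact nerve.

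Loss in the denervated gland and gland-side stump, with double-labeled buccal somata, makes a strong case even without buildup in the ganglion-side stump. Fading on the ganglion side instead points to peripheral somata. The backfills matter because axons could merely pass through the ganglion. If fibers remain, check for regrowth and for neurons in the gland or gut wall, and fall back on ligation in vitro to test transport direction. That needs its own time course, and no buildup at 24 to 48 hours is inconclusive.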